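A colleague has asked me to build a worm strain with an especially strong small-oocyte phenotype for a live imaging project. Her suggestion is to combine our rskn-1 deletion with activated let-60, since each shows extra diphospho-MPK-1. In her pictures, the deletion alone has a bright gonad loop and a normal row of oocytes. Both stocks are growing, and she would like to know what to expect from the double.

I should warn her that this cross will probably make the oocytes less small. Despite its bright loop, rskn-1 loss suppresses activated let-60 at 25 °C and enhances the large oocytes of weak mpk-1 at 20 °C. Adding the two stains together ignores location, because the Ras phenotype is attributed to activation starting too soon, in early pachytene.

The evidence comes from one allele and is mainly qualitative, so I will verify it with our stocks. I will build both doubles and measure oocytes beside the parents and wild type at both temperatures. Milder Ras defects and worse mpk-1 defects would confirm lower output.

I will also tag each genotype with its own marker antibody, stain them in one pool, and image a shared slide using wild-type settings. I want separate readings for early pachytene, midpachytene, loop and proximal oocytes. Reduced phospho-HTP-1 and pachytene nuclei beyond the bend would support my interpretation.

Substituting lip-1 is no sure fix. Reports conflict on its germline effect, so it would need these same tests.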